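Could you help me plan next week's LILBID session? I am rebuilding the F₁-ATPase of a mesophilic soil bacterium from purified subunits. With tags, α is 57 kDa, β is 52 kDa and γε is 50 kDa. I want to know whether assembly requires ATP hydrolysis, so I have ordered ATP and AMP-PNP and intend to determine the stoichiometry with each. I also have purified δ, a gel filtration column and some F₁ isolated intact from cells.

Add ADP, ATPγS and a nucleotide-free blank, and run all five conditions side by side. AMP-PNP can give nothing beyond α₂β₂γε in an enzyme that builds full rings without hydrolysis, apparently because the last αβ pair is the most demanding to incorporate. With only your two tubes, you would read that as a need for hydrolysis. Full rings in ADP would overturn that reading.

1. Combine α, β and γε at 3:3:1 with 2 mM MgCl₂ and, except in the blank, 2 mM nucleotide. Leave them for an hour at 4 °C.

2. Work out your targets beforehand. For you, M(n) = 50 + 109n gives 159, 268 and 377 kDa. Mark M/z for charges one to five, then do the same without ε, which comes off readily.

3. Measure with gentle desorption in ammonium acetate that still contains the magnesium and nucleotide. Diluting them buys sharper peaks at the cost of your complexes.

4. Identify the largest species in each tube. You can provisionally expect 377 kDa with ATP, ADP and ATPγS, and 268 kDa with AMP-PNP. A missing ring means something only if ATP shows it at the same settings, and abundant dimers prove nothing about completion.

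5. Look for any missing species by gel filtration, since weak complexes can survive a column yet barely register in spectra. Add δ to an aliquot too, as it appears to bind only finished rings.

6. Compare ATPase activity with your cell-derived F₁. Reconstituted material can be around a hundredfold less active, or worse, despite the right mass, although partial assembly blurs that comparison.

The evidence for the AMP-PNP effect is limited and other groups' findings vary, so let your five tubes decide whether it holds for you. Even then, spectra alone cannot distinguish a ring that never closes from one that breaks very easily.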